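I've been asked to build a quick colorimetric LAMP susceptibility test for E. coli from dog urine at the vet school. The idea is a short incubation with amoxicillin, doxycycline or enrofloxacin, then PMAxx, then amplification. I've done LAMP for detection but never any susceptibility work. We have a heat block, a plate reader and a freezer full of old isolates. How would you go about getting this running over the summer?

I would build it around growth first, then add PMAxx drug by drug. Doxycycline and enrofloxacin leave membranes largely intact during short exposures, so dye alone adds little except with amoxicillin.

Spend the first three weeks measuring broth microdilution MICs on about 40 isolates, including ATCC 25922, aiming for ten or more resistant to each drug. Use current CLSI veterinary breakpoints, including the canine urinary one for amoxicillin, and agree on a doxycycline cutoff with your diagnostic lab.

Next, optimize with three susceptible and three resistant isolates per drug. Incubate about 100,000 CFU/mL in Mueller-Hinton broth at 37 °C, with concentrations around the breakpoint and a drug-free control. Sample at zero, two, three and four hours, heat at 95 °C for ten minutes, and run a published E. coli LAMP at 65 °C. Photograph every two minutes and score the delay against the control, since every tube may eventually change colour. LAMP resolves small differences poorly, so allow at least tenfold growth, and keep finished tubes closed.

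If separation is poor or slow, try 25 µM PMAxx, alone for amoxicillin and with 1X Gram-negative enhancer for doxycycline. The enhancer helps dye enter susceptible cells after tetracycline, but after ampicillin it can silence even resistant cells, making them look susceptible. Your related drugs may differ, so test each with and without it. Include drug-exposed resistant and susceptible controls in every run, because live and heat-killed controls miss this error.

Then fix your cutoffs, test the remaining isolates blind, and finish with spiked urine, counting false susceptible calls separately. Pellet and resuspend urine in broth first, because it can upset pH-based colour.

If LAMP stays noisy, OD600 readings should separate isolates in four to six hours.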